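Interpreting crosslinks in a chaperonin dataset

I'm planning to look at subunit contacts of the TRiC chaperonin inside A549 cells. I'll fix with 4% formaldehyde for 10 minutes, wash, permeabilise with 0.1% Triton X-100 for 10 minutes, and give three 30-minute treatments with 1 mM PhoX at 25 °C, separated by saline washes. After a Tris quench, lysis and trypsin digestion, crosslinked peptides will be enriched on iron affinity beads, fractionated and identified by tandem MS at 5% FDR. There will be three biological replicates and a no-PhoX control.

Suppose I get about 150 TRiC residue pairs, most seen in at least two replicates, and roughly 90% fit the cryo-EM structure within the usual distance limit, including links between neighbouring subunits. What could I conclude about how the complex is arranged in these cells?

From TRiC's point of view, the important moment is the first few minutes of fixation. Formaldehyde enters quickly, metabolism stops, and the complex becomes tethered before detergent arrives. Could it rearrange during the subsequent 90 minutes of PhoX treatment? In unfixed, permeabilised cells, dilution and loss would be real concerns, but fixation strongly limits both. Subunits would also have to reassemble into the known arrangement to give you misleading agreement, which is implausible.

A smaller concern is that ATP depletion and fixation could shift the balance between open and closed rings. That could change some apical-domain links, but it would not change which subunits are neighbours. Your roughly 15 overlength pairs could reflect such mobility, together with the seven or eight false identifications nominally expected at 5% FDR, so they do not establish a new architecture.

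You could conclude that the TRiC sampled in these cells has an architecture consistent with the cryo-EM structure, with direct support for the particular subunit neighbours joined by reproducible, uniquely assigned links, assuming they are absent from the no-PhoX control. The data would not give the proportions of open and closed complexes in living cells, or exclude a minor unassembled population.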